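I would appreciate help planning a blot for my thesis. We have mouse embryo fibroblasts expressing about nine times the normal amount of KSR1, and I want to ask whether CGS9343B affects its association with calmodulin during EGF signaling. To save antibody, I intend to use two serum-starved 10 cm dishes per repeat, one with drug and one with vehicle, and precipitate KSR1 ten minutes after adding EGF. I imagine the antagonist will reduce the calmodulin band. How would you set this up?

Budget for four dishes per repeat, because each treatment needs a partner that receives no EGF. In your cells, the growth factor wipes out almost all co-precipitating calmodulin within roughly a minute. The antagonist has no effect on the resting amount, but it stops that disappearance. You should thus expect far more calmodulin in the stimulated drug sample than in stimulated vehicle. Your two-dish layout would make preserved binding look like a gain.

Begin by making lysis and wash buffers with 1 mM calcium. Check your usual recipe for chelator, since 1 mM EGTA eliminates the interaction.

Next, run a drug-free time course to see what the stimulus does. After 16 hours without serum, apply 100 ng/ml EGF for 0, 1, 5 or 10 minutes, and perform KSR1 and control IgG precipitations.

For the thesis figure, keep two dishes in 40 μM CGS9343B and two in vehicle throughout the 16-hour starvation. Give one dish from each pair EGF for 10 minutes and leave the other resting. Handle the four side by side, and do at least three independent repeats. Confirm as well that viability, protein levels and resting association with MEK and ERK are unaffected by pretreatment.

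To quantify, let R be calmodulin divided by precipitated KSR1, scaled so that resting vehicle equals 1. Subtract resting R from stimulated R for each pair. Expect about −1 with vehicle, meaning complete loss, and about 0 with drug, meaning the loss was prevented.

If the thesis will say that the drug acts through calmodulin, first probe your inputs for phosphorylated receptor. A reduction would point to interference upstream. With normal receptor activation, try an antagonist of unrelated structure next.

Spend the extra antibody on the resting dishes, and report each stimulated sample against its own baseline.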